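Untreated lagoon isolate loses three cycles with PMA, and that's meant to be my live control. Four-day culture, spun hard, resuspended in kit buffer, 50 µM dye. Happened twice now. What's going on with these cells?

My best bet is osmotic damage from the kit buffer, assuming your lagoon is salty. Three cycles means nearly 90% of the signal is lost. In order of likelihood:

1. Low salt makes membranes leak, so resuspend in saline matched to the medium.
2. Four-day cultures accumulate dead cells and free DNA, so use mid-exponential cells.
3. Hard spins damage fragile cells, so try 3,000 g for five minutes.
4. The dye may enter intact cells at 50 µM, so try 10 and 25 µM.

Compare young and old cultures in both buffers, gently spun, with and without PMA. Aim for under one cycle lost. If none manages that, skip the spin and titrate the dye, checking that killed cells still shift strongly.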